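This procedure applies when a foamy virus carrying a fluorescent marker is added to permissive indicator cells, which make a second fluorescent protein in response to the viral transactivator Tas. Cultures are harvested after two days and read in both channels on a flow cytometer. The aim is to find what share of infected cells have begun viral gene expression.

Infection often yields no detectable Tas activity, because genomes can be silent or defective.

1. Use a constitutively driven marker, because a Tas-linked one hides inactive infections.
2. Expect about a tenth of marked cells to respond, rather than half. Evidence is limited, so measure this share, p, and the marked fraction, f, in a pilot.
3. Acquire k/(f × p) cells for k double positives, which set your precision.
4. Report titer and share, because inhibiting Tas expression mainly lowers share with constitutive markers and titer with linked ones.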